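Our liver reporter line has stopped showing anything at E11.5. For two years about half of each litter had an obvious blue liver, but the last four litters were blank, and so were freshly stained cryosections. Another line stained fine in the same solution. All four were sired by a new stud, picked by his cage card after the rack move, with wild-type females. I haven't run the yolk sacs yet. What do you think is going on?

Most likely the new stud isn't a carrier, through a card or cage mix-up during the move. He's common to all four litters, and your stain works.

1. Genotype him from a fresh ear punch and run the yolk sacs, with a known carrier and an internal control amplicon.
2. If all are negative, replace him with a confirmed carrier and check the neighbouring cages for your missing male.
3. If about half the embryos carry lacZ, run a line-specific PCR, since he could belong to another reporter line.
4. If it's the right transgene, suspect silencing and try a carrier from another branch, or recover frozen stock.

Hold off culling anything from this line until you've found a verified carrier.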